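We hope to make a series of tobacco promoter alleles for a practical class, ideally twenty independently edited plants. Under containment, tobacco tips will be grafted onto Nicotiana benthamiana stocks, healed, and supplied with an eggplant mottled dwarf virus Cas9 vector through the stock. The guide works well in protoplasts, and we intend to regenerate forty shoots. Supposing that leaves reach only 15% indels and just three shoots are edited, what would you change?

I would examine two assumptions before replacing anything: that the tissue drawing in the most sap gets the most cargo, and that regrown plants fairly sample their source. Import is only one influence on an agent that goes on multiplying, and regrowth can favour cells that the treatment missed. Shortfalls at successive stages compound, making a good reagent look bad.

Your tobacco tips are the expected importers, yet tobacco edits about three times better as a rootstock, probably because the infection becomes more extensive. Your leaf discs then pass through a step that apparently favours uninfected cells, leaving an edited fraction of about half the leaf value. Three in forty is just what 15% would predict, so discarding the guide or the medium would waste time.

Turn the graft over. Use tobacco six to eight weeks old, remove its top, and retain several leaves with their buds. Insert an N. benthamiana wedge, heal for seven days, and only then inoculate two scion leaves. Symptoms should reach the tobacco side shoots in about four weeks. Collect young, symptomatic leaves a week later and sequence them, as the gain may vary with the guide. If they reach 45%, twenty edited plants need about ninety regenerants, so raise around 120.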